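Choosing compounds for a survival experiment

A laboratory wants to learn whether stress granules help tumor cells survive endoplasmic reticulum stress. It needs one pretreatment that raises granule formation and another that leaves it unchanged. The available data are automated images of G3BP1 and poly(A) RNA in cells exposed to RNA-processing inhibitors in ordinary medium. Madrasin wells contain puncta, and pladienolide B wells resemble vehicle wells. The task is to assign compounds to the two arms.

Assigning arms from these images would mislabel both. Pladienolide B looks neutral because unstressed cells have almost no granules to remove, yet long exposure nearly eliminates their assembly. Madrasin looks stimulatory, yet its puncta are not canonical granules. Any survival difference would be attributed to the wrong granule state.

Classify the compounds again before measuring survival.

1. Image each compound and vehicle with and without 0.25 mM arsenite during the last 30 minutes. For pladienolide B, start at 0.5 μM for 24 hours. Fewer granule-positive cells than in stressed vehicle indicates suppression.
2. Repeat with thapsigargin, which produces the stress of interest.
3. Examine apparent inducers for eIF3b, eIF4B and RPS6 recruitment and for sensitivity to cycloheximide and ISRIB, using arsenite granules as the standard. Madrasin puncta meet none of these criteria.

Treat pladienolide B as a candidate suppressor, and exclude madrasin from the increased-granule arm. These behaviors are known chiefly from one cancer line, so verify doses and timing in the cells used for survival. Remember also that splicing inhibitors can affect viability independently of granules.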